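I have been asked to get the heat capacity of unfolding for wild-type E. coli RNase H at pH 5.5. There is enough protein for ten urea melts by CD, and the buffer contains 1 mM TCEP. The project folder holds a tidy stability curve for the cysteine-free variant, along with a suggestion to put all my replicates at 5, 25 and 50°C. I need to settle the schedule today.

I can see the appeal, since ΔCp comes from curvature and the extremes give the most leverage. But three parameters will pass through three temperatures whether or not the model holds, and here I have reason to doubt it. Below 15°C, the apparent ΔG of the wild type levels off when it should keep falling, even with TCEP and overnight equilibration. That depends on one cysteine, so the variant's curve cannot reassure me. By calculation, the suggested schedule would leave ΔCp roughly a quarter too low.

My plan is therefore as follows.

1. I will run wild-type duplicates at 15, 25, 35, 42 and 50°C, provided the protein stays soluble and gives native baselines.

2. The cool samples will equilibrate at least overnight. If warm ones aggregate, I will incubate them more briefly and confirm that two incubation times give midpoints within about 0.1 M.

3. I will fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, where Ts is the temperature of maximum stability and ΔHs is the enthalpy there.

4. To check my lower limit, I will refit without the coldest melts and see whether the curve predicts them. Any systematic departure beyond replicate and prediction uncertainty gets excluded and reported. With a plateau, ΔCp should climb and then steady as I raise the cutoff.

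5. I will leave out Tm. Using it as a ΔG = 0 point requires reversibility, say 80% of the CD signal returning on cooling, and this protein falls short at pH 5.5.

6. I will bootstrap replicates within each temperature for the error bar. That cannot expose a wrong model, so I will also show residuals and the effect of the cutoff.

The plateau's mechanism is unsettled, and I must not describe it as extra stability.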